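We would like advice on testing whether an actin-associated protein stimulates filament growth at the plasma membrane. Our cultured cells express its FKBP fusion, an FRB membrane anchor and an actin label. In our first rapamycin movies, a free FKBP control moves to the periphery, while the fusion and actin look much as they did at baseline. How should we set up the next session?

Most people would extend the incubation, but day-long rapamycin exposure is toxic, and your protein is probably tethered to actin. Free it instead. Apply 1 µM rapamycin with 500 nM latrunculin A for roughly 15–20 minutes, checking each minute for actin nodes and membrane capture. Once you see both, exchange the medium three times in three minutes, keeping it warm, retaining rapamycin and omitting latrunculin. Image regrowth immediately, and compare it with a rapamycin-free pulse and washout. Support comes from just one formin, so verify relocation before interpreting the actin signal.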